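Crystal violet is meant to measure bacterial films: you stain them, dissolve the dye in ethanol, and read the colour. But treated films can hold back more dye than controls, so a real increase disappears despite beautifully precise readings.

Dissection is meant to recover a crab's hormone stores. One hormone sits in small regions that tear away easily, especially around the molt, so incomplete organs can mimic massive release. Both methods assume a complete transfer, and both miss a particular part.

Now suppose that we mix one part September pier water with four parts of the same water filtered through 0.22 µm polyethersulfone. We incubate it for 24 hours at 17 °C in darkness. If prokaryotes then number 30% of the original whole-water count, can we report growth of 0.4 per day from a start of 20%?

We too are assuming complete transfer, this time onto a membrane. Small cells are our undissolved dye or torn tissue. However, we put the overlooked portion back into the experiment, so our bottle starts higher than we think.

About a tenth of coastal prokaryotes pass such filters, 9-15% for this material. Taking 12%, we start at 0.20 + 0.80 × 0.12, or about 30%. There may have been no growth at all. The extra cells are also smaller and taxonomically different from those retained. Plan for that carryover, incubate filtrate alone, and count every bottle at time zero, including dim cells. Then calculate growth from the measured start.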